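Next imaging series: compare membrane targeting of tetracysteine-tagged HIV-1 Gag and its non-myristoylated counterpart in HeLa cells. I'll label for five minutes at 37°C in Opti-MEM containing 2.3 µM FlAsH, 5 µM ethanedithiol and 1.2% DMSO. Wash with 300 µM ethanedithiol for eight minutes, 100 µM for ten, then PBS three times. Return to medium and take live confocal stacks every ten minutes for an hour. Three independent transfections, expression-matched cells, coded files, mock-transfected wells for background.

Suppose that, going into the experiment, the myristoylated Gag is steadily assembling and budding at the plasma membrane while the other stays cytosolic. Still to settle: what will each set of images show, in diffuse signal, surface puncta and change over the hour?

Myristoylated Gag should show distinct plasma membrane puncta over some diffuse cytoplasmic signal. Individual puncta will appear, brighten or vanish between stacks, while the overall pattern stays similar. Non-myristoylated Gag should give stronger diffuse signal, essentially no surface puncta and little change beyond bleaching.

Myristate, together with the basic patch in matrix, anchors Gag at the membrane, where it concentrates into buds. Assembly takes roughly ten minutes and release somewhat longer, so my stacks will sample turnover without reliably tracking single particles. Gag made after the pulse is unlabelled, so the diffuse signal may fall modestly as the labelled myristoylated pool assembles and leaves.

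Could the arsenic stop budding? That would require substantial binding to cellular dithiols or obstruction of Gag contacts. Exposure is only five minutes at 2.3 µM, with ethanedithiol capping the arsenics and the washes stripping weakly bound dye. The bound label is under 1 kDa on a 55 kDa protein. Assembly and release should therefore continue throughout the hour, and I'll keep the labelling as planned.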